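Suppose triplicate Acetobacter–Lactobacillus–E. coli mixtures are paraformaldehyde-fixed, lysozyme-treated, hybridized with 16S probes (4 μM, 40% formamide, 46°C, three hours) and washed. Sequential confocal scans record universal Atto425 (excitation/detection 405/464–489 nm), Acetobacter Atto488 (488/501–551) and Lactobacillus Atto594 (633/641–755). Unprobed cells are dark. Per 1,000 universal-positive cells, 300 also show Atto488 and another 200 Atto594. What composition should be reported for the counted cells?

Your assignments depend on each channel reporting its own dye, so I would first consider bleed-through. Atto425 emission extends into the 501–551 nm window, but you scan sequentially, and it is barely excited at 488 nm. Atto488 is essentially unexcited at 633 nm, and Atto594 emits negligibly in the green window. Appreciable leakage from the universal dye would also tend to mark all cells, whereas you have two separate subsets and half the cells with neither label.

The other question is whether some Lactobacillus cells were missed, since 633 nm excites Atto594 only on the tail of its absorption. That costs brightness, but rRNA is abundant, your detection window is broad and 200 cells score positive against dark controls. Poor permeabilization would tend to exclude the universal probe too, removing cells from the count without misassigning them. Nothing here suggests substantial misclassification.

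I would report 30% Acetobacter, 20% Lactobacillus and 50% E. coli among universal-positive cells, noting that E. coli is assigned by the absence of either genus signal in this defined three-member mixture.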